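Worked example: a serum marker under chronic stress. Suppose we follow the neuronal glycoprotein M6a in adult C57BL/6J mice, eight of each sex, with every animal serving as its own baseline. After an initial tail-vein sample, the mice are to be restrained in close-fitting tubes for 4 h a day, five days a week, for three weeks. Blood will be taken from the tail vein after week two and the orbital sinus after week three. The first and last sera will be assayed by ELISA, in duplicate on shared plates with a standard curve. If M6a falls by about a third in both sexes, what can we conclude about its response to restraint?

Using each mouse as its own baseline removes stable differences between animals, and shared plates deal with plate variation. Neither protects you from anything else that changes between the first and last samples.

The main such change is the bleed itself. You would be comparing tail-vein serum with orbital-sinus serum, and the two procedures differ in tissue injury, haemolysis, clotting and usually anaesthesia. M6a is a membrane protein that circulates in extracellular vesicles, so its measured level could depend on how vesicles are released, trapped in the clot or disrupted during collection. Tail samples would only need to read 1.5 times as high as orbital samples to produce your entire fall. I can't say that they do, but collection effects of that size are plausible for a low-abundance serum protein. Agreement between the sexes would not help, because both undergo the same switch.

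There is also no unrestrained group. Three weeks of ageing should matter little in adult mice, but repeated handling and bleeding, along with longer storage of the baseline sera, all coincide with restraint. I would rank these below the change of site, although the design cannot separate them from stress either.

You could therefore conclude that M6a reads about a third lower in final orbital serum than in initial tail serum, but not that restraint lowered it. The most useful quick check is to assay the week-two tail samples alongside the baselines, since a fall there could not be due to site. As the work is still ahead of you, take all samples by the same route, at the same time of day and at a fixed interval after restraint, and include unrestrained mice of both sexes bled on that schedule. A larger fall in the restrained mice would then support a response to restraint.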